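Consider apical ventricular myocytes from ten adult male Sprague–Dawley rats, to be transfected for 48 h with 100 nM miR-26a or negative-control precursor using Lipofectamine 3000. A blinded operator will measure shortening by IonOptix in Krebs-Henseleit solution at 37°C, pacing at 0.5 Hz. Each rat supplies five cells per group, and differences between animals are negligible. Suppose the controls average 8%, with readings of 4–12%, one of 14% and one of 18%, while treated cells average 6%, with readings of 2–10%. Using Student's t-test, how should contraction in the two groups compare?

The miR-26a cells should shorten significantly less than the controls, 6% against 8%. That is a fall of two percentage points, or a quarter of the control value, and Student's t-test should give a p value of roughly 0.001 or less.

Ten rats supplying five cells each give 50 cells per group. Because differences between animals are negligible and every rat contributes to both groups, it is reasonable to treat the cells as independent observations. The ranges suggest a standard deviation of roughly 2 points in the treated group and about 2.5 in the controls, counting the two high readings. The standard error of the difference is then about 0.45, giving a t of a little over 4 on 98 degrees of freedom.

Could the cells at 14% and 18% be creating the difference? They would have to account for much of the gap, and two cells in fifty cannot do so here. The control readings sum to about 400, so removing those two leaves 368 across 48 cells, a mean of 7.7%. About 1.7 points of the gap remain, and since removing them also reduces the spread, t stays near 4. Keep both in the analysis unless their traces show a technical fault.

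With transfection and recording conditions matched and the operator blinded, the result means that miR-26a reduces contraction in these myocytes.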